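With a gap of just one DNA base or none, two copies of a gene-regulating protein can bind a site whose halves look quite different. Searching for two repeats of the lone protein's preferred sequence can then miss the commonest paired site. More generally, a detector built around a separate part may fail when that part belongs to a larger unit.

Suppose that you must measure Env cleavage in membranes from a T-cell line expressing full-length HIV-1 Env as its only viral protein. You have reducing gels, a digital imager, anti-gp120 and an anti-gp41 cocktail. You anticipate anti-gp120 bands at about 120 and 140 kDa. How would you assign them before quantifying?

Here too, one component occurs both separately and joined, and failure to detect the joined version would look like its absence.

| Role | DNA search | Env blot |
|---|---|---|
| Detector | Single-protein motif | Anti-gp41 cocktail |
| Readily found | Lone site | Free gp41 |
| Possibly missed | Tight paired site | Uncleaved gp160 |
| False conclusion | No tight pairs | Complete cleavage |

The match is one of logic only. Altered base preferences explain the DNA case, but nobody has established why a cocktail can stain virion gp41 strongly and miss probable gp160 near 140 kDa. Adding more antibodies at random is no safeguard, and whether cell membranes behave similarly must be tested.

Take the upper band as probable precursor, and learn these checks:

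- **Use a specific second site.** Probe the membrane-proximal external region with 2F5 at 2 µg/ml, if the strain has its epitope. Include Env-free membranes and comparable control gp160. Faint specific staining at 140 but not 120 kDa supports precursor.
- **Compare glycans.** Once Env is separated from cellular glycoproteins, GNA lectin at about 2 µg/ml should favour precursor, though this cannot establish identity alone.
- **Compare backbones.** Digest completely with PNGase F and probe with anti-gp120, expecting about 60 kDa for gp120 and 90 kDa for precursor. Avoid Endo H, which can leave both near 90.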